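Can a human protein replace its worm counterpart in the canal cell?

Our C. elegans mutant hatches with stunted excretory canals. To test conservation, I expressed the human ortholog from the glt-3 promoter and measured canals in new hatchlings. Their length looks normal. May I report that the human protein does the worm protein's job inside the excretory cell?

Best answer: You have shown substitution, but its location remains open. Reporters for glt-3, like those for pgp-12, are also expressed in other embryonic tissues, and canals start growing before hatching. Other cells might supply the rescue, though how likely that is remains unknown.

Image your fragment's reporter in whole embryos throughout outgrowth. Then repeat the rescue with the cleaner T28H11.8 promoter, or use it to express ZIF-1 and deplete ZF1-tagged worm protein. Endogenous ZIF-1 destroys tagged proteins in early somatic cells, so include tag-only controls, and use zif-1(gk117) if the protein is needed then.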